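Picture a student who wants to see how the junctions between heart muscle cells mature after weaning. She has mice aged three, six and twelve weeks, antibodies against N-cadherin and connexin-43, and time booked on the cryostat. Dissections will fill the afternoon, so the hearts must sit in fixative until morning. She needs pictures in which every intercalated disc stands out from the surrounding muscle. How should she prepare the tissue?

She should use 3% glyoxal in PBS and add nothing else. That is 3.75 mL of 40% stock plus 46.25 mL of PBS.

You might have said paraformaldehyde, but a night in it leaves these junctions dim, probably because crosslinking hides their epitopes. You might also have looked up a glyoxal recipe for brain or cultured cells. Those contain acetic acid, and in heart even 0.8% can cost you roughly four fifths of your N-cadherin signal-to-noise. The strong version, 9% glyoxal with 8% acid, also shrinks the muscle. Ethanol does less harm, but leave it out too.

So she records the pH, perfuses the left ventricle with PBS and then fixative, and immerses overnight at 4°C. She washes, gives the hearts one night each in 15% and 30% sucrose, freezes and cuts. Before blocking, she permeabilizes for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

The evidence is limited, especially for connexin-43, so she should also stain spare hearts fixed in 4% paraformaldehyde for 15 minutes and overnight.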